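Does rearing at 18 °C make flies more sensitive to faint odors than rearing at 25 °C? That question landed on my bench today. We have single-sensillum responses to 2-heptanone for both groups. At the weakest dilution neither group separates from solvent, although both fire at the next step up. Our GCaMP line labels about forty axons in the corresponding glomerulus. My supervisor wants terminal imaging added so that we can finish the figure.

I shouldn't assume the bottom dilution will be blank under the microscope. Forty converging axons can improve detectability up to about sixfold, following d′ = Δr√N/σ. I'll bound the rate increase Δr using the electrode confidence interval and dose-response curve, and take σ from trial-to-trial firing. Even a per-cell d′ of 0.4 could approach 2.5, before correlated firing and imaging noise take their share. The benefit has little direct testing, so I'll include dilutions on either side.

I'll draw one region around all labeled terminals, average ΔF/F within each animal, and check for dose-dependent responses above solvent, ideally in projection neurons too.

The bigger danger is calling brighter terminals more sensitive receptors. Cool rearing can increase terminal calcium, probably through more and larger synapses, with no detectable change in firing. I therefore need full spike dose-response curves beside the imaging curves for both temperatures. A matching shift would support altered sensitivity. If only calcium moves, I'll consider synapse number, presynaptic inhibition and calcium handling first. Identical images wouldn't settle the matter either.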